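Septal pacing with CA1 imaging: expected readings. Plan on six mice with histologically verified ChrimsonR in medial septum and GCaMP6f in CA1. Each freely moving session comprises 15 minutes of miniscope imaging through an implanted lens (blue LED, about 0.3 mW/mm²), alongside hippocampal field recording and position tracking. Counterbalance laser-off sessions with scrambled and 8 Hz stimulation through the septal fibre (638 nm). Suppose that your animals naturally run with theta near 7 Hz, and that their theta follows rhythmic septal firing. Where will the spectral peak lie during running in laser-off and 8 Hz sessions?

The rhythm starts in septal neurons, but their ChrimsonR also travels down axons into the hippocampus, where some lies beneath your imaging lens. ChrimsonR does absorb blue light, so the LED could stimulate those terminals with the laser off. However, blue excites it several times less effectively than its optimal wavelength, and 0.3 mW/mm² is roughly a tenth or less of the irradiance commonly used to drive terminals. Scattering reduces that further, and most of the septal projection lies outside the illuminated patch. To move the peak, this weak, steady light would have to retime the wider network. A small local change in transmitter release is conceivable, but a frequency shift is unlikely.

The red light, by comparison, reaches the septal cell bodies directly and synchronises their firing. Some neurons will lack opsin or receive too little light, but they are coupled to those recruited, and the rhythm only needs pulling by about 1 Hz. Their output becomes rhythmic hippocampal synaptic current, which sums into the field potential. Incomplete recruitment would leave some power near the natural frequency.

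At the electrode, stray pulsed light could add an 8 Hz photoelectric artefact. The septal fibre is millimetres away, though, so little light should arrive, and any artefact should be small beside running theta. Finally, position tracking lets you discard immobility, and spectral windows of at least two seconds will distinguish the two frequencies.

During running, expect a fairly broad peak near 7 Hz in laser-off sessions, varying slightly with speed, and a sharper peak at 8 Hz during pacing, possibly with a 16 Hz harmonic. The imaging light should not materially move either peak.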